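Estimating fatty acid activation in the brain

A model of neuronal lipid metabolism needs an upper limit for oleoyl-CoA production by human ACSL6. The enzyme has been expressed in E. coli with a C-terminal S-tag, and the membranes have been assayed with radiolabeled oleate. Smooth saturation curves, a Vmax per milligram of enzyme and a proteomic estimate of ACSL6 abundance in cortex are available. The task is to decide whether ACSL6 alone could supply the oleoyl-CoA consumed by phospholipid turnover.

The usual calculation multiplies recombinant Vmax by tissue abundance, but this Vmax may be about tenfold too low. Even a short C-terminal tag can depress ACSL6 activity that much relative to an N-terminal tag, probably by hindering closure of the small C-terminal domain over the catalytic site. The impaired enzyme still gives smooth curves, so the model could predict a shortage that does not exist. Obtain a new value as follows.

1. Encode a start codon, hexahistidine, a short linker and full-length ACSL6, with a stop immediately after the last native residue. Retain the N-terminal segment, since deleting it changes the kinetics.
2. Express this construct, untagged ACSL6, the original construct and empty vector in separate cultures. The C-terminally tagged protein can suppress co-expressed active enzyme.
3. Quantify all preparations with one antibody against ACSL6, adding the monomer and dimer bands near 70 and 140 kDa.
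4. Assay an oleate series with Triton X-100 near 0.1 mM and ATP optimized within 1–20 mM. Keep conversion below 20%.
5. Calculate specific activity as (sample rate − empty-vector rate) / ACSL6 amount, and fit Vmax and Km for each construct.
6. Compare the N-terminally tagged and untagged parameters, and use the untagged values if they differ.
7. Multiply the accepted Vmax by the amount of ACSL6 per gram of cortex, and compare this ceiling with demand.

Simply multiplying the old value by ten is unsafe. That figure rests on thin evidence, which neither separates Vmax from Km effects nor proves an N-terminal tag harmless. Results also vary among laboratories, so use the original construct in step 2 to check the penalty in your own system. A matching published value offers no support if it too came from a C-terminally tagged enzyme.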